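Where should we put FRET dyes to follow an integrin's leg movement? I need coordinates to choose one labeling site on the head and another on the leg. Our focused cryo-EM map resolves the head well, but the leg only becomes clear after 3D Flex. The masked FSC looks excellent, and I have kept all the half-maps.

Most people would accept that curve and pick exposed residues from the Flex model. However, masking can conceal background noise correlated through the deformation model that both halves share. Recompute both reconstructions' FSCs with no mask. Should only Flex show a high-frequency hump or plateau, suspect overfitting. Keep that map just for fitting a known leg structure, low-passed to the leg's local resolution and comfortably coarser than where the anomaly starts. Refine the complete, restrained model against the focused map, then judge leg residue exposure from the known structure.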